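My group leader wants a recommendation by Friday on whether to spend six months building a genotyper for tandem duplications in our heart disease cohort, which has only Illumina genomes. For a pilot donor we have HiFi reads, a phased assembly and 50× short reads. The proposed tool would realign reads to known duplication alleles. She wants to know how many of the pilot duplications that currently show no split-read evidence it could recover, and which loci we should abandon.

The forecast depends on why the evidence is missing. A junction genotyper needs both a distinctive sequence and good reads across it. Writing these loci off as identical repeats would be wrong, since around three quarters may be distinguishable. Promising to recover all of those would also be wrong, since they often have only one or two clean reads.

I need trustworthy alleles first, because consensus mistakes would imitate both novelty and bad sequencing. I will select variants at least 4 kb apart, sort HiFi reads by allele and assemble with 2 kb flanks. Each consensus must contain a single structural variant of the expected size, closely match at least three spanning reads, and leave no residual variants on its haplotype.

Next I will align each read-length window crossing a breakpoint to the local reference and to a copy carrying only the duplication. Expected support (ES) is the number favoring the edited copy divided by all those windows.

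Then comes the count that decides the project. I will map the real short reads to the alleles and tally breakpoint crossings with no mismatches or indels. Regional depth includes noisy reads and other copies, so it cannot stand in. Heterozygous junctions would get roughly 25 reads before errors, but our supported duplications give the realistic baseline.

I will cross-tabulate the measures and report fractions. ES below 0.3 means little junction information, possibly with poor coverage too. ES of at least 0.5 with under five clean reads suggests poor sequencing, so I should promise little from software. High values on both make the best targets, pending a look at alignment and caller thresholds, because ES counts tiny gains. Intermediate ES stays unresolved.

Last, I will simulate reads of matching length and depth from the assembly. High-ES loci should gain support if sequencing is responsible. My forecast will cover only isolated, cleanly assembled loci sequenced with the pilot's chemistry.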